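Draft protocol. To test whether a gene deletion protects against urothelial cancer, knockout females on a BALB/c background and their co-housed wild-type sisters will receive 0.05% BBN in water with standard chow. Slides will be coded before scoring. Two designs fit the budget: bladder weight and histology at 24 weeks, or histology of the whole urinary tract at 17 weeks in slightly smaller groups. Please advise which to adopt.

Comments. Cage and litter differences often confound knockout comparisons, but co-housed sisters address both.

The first design lets one organ speak for the animal's total susceptibility. That is unsafe when the organ was chosen from experience with other hosts, because strain and sex can change both the seat and the pace of disease. Groups may then look alike at the sampled site while differing greatly elsewhere. Here, both genotypes could show few bladder cancers, and real protection would be missed or mistaken for better tolerance of a toxic chemical.

Wild-type BALB/c females under these conditions develop carcinoma of the renal pelvis or ureter in almost nine of ten evaluable cases by 17–20 weeks, and bladder cancer in at most two of ten. They often lose weight and die before week 20, most likely from invasive upper tract tumors. The basis of this preference is unknown, so the knockout's pattern has to be observed. Adopt the second design, as follows.

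1. Pilot both genotypes on the intended chow, then keep it fixed, because diet can redirect tumors.
2. Record weight, drinking, hunching and hematuria from the first month, and allow for losses before week 17.
3. Collect both kidneys, both entire ureters and the bladder from all mice, including those found dead, and section them regardless of appearance.
4. Use untreated mice for normal tissue, since the side opposite a tumor also carries DNA damage.
5. Compare genotypes at each site, counting unexamined deaths once as negative and once as positive.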